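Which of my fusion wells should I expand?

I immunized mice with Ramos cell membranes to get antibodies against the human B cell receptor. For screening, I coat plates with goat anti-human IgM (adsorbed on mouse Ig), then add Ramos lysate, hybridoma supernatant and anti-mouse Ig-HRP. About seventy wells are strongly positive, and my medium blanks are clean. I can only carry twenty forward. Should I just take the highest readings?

Rescreen with protein G-HRP alongside your current conjugate before choosing. Coat the protein G plates with F(ab')2 anti-human IgM, because protein G binds intact goat IgG.

Even after adsorption, your capture serum can grab mouse IgM, which anti-mouse Ig then detects. Your brightest wells might simply be IgM secretors, and medium blanks would never show it. Protein G ignores both mouse and human IgM.

Expand wells that are positive with both detectors and go negative without lysate. Isotype the others before discarding them, since protein G can miss weak IgG. Antisera vary, so check yours with irrelevant mouse IgM.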